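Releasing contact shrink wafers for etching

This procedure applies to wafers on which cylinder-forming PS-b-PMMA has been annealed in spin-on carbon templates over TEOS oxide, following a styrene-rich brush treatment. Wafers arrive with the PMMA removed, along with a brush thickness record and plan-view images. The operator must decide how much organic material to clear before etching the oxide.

1. Anneal lamellar PS-b-PMMA at 1.25 periods on brushed carbon, brushed TEOS and bare oxide, the PMMA-wetting reference. One brush can leave different materials with opposite preferences.

2. Expect a plug if carbon shows islands (PS-wetting) and TEOS shows holes (PMMA-wetting). This floor takes its own PMMA layer, stacking the attached PS underneath the cylinder.

3. Measure the residue by cross-sectional TEM. It can reach tens of nanometers, far exceeding the brush, and needs remeasuring when geometry, fill or grafting changes.

4. Time directional oxygen etching as thickness divided by in-hole rate, plus overetch. Check the mask margin, because oxygen consumes it too.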